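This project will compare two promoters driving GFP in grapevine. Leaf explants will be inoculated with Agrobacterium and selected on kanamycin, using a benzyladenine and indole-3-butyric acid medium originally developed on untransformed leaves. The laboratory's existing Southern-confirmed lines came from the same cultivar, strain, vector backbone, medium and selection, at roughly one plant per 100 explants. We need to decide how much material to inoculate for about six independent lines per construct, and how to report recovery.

**Choice of medium.** A recipe developed on untransformed leaves can fail to turn infected, selected cells into shoots. Where fluorescent callus persists without shoots, auxin type and dose need screening again under selection. Here, the same cultivar and procedure have already produced confirmed plants, so we will use the established medium without a hormone screen.

**Sample size.** Expected recovery is the number of explants multiplied by the success rate. At 1%, 600 explants per construct should give six lines on average. We will inoculate 900 to allow for chance shortfalls, with both constructs represented in every infection batch. Uninoculated controls will verify that kanamycin suppresses regeneration.

**Outcomes.** The primary outcome will be independent confirmed plants per inoculated explant, counting at most one per explant. Confirmation will require transgene PCR, a negative vir PCR and Southern blotting. Fluorescent buds will be reported separately, because many may fail to elongate or root.

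**Analysis.** We will give each construct's recovery with an exact binomial confidence interval and tabulate counts by batch to show variation between infections.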